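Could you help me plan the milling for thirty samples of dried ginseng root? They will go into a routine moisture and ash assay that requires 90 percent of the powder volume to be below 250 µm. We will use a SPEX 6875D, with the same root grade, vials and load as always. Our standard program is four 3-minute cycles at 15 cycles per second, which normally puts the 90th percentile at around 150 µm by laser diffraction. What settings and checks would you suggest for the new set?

Most people would simply load the standard program at the top rate, and that is what you should do.

The rate becomes an issue when you need finer ginseng than full speed can give. In this mill, 15 cycles per second leaves a mean diameter about twice that obtained at 10, and further cycles fail to remove the difference. Someone chasing a very fine powder should slow down to 10.

Your assay, though, asks for a 90th percentile below 250 µm, and your program already delivers around 150 µm with the same material, load and vials. You have a comfortable margin, and finer powder would not meet the requirement any better. A rate comparison would consume root, nitrogen and instrument time without changing your decision.

Here is the plan.

1. Cut and weigh the root as you normally do, and put your usual load into each clean, dry vial.
2. Keep your existing cooling schedule. If it isn't written down, 5 minutes of precooling and 1 minute between cycles is workable.
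3. Run four 3-minute cycles at 15 cycles per second. Don't add cycles for insurance, as size has about stopped falling by then at this rate.
4. Let each vial warm to room temperature while it is still closed. Condensation on cold powder would distort your moisture result.
5. Mix each powder and take a representative portion for your normal laser diffraction check, keeping the dispersion settings the same throughout.
6. Read the 90th-percentile diameter from the volume distribution and record it against the 250 µm limit. That is the figure your assay specifies, so use it for acceptance in preference to the mean.
7. Seal the powders promptly and log the mill program with the sample numbers.

Run all thirty on your standard program and send them on for moisture and ash as they pass the routine size check.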